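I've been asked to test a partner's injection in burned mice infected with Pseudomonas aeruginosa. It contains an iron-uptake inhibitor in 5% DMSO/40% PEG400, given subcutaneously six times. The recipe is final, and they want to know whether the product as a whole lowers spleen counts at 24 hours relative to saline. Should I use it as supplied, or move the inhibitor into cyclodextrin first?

There is more in this syringe than the named drug, which makes me pause. A carrier that relieves disease leaves less for its cargo to do, and comparing the two then undersells the cargo. This carrier could well do that: PEG400 at this strength halts Pseudomonas growth, and the mixture can reduce organ counts even when injected far from the wound.

But that only misleads someone trying to isolate the inhibitor's contribution. My question concerns the entire product. Anything the solvents achieve belongs in the answer, and the saline group receives none of them. Reformulating would test a different product.

I'll use it as supplied, randomise mice to product or equal-volume saline on the same schedule, compare log spleen counts, and report the difference as the effect of the complete injection.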